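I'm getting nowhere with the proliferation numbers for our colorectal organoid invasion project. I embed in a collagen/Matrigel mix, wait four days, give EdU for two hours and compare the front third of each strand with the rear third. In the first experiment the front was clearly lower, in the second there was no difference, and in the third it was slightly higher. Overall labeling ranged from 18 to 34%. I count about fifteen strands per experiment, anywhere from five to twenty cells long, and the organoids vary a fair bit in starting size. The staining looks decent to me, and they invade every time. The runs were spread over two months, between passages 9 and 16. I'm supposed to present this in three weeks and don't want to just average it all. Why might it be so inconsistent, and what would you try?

My best bet is counting noise. Fifteen strands give you roughly 60 cells per third, so at 25% labeling, front and rear can differ by 15 percentage points by chance alone. Your three results could all come from a small gradient or none.

There are three other contributors worth checking, in this order:

- Thirds mean different things in different strands, covering two cells in a short one and seven in a long one, which dilutes any effect confined to the tip. Score by cell position from the tip instead.
- Starting size affects growth and when strands emerge. Use strainers to select one size range, such as 40 to 100 µm, and seed at a fixed density.
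- Passage, medium age and gel batch may be shifting overall labeling. Use a narrow passage range and one lot of each matrix, and always feed 24 hours before the pulse.

Start with your existing images. Record each nucleus's position, EdU status, strand and organoid, blinded and in 3D. Compare positions one and two with the rest, and plot each experiment's difference with a confidence interval, bootstrapping by organoid. Broadly overlapping intervals fit noise, while a difference that tracks strand length or organoid size points to those causes. If the gels are still in the fridge, imaging more strands is your cheapest gain.

Then set up three independent runs over the next ten days, aiming for 50 strands each from at least 15 organoids. Keep the two-hour pulse so the data remain comparable, and fix your comparison beforehand. Pooled, that should detect a difference of about ten points. If it stays ambiguous, try a 12 to 24 hour pulse, which better reveals cells that rarely cycle, although they can change position meanwhile.

For the talk, show each experiment as its own pair of connected points. "Cells proliferate throughout the strands, with no consistent front-to-rear difference so far" is a perfectly presentable result.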